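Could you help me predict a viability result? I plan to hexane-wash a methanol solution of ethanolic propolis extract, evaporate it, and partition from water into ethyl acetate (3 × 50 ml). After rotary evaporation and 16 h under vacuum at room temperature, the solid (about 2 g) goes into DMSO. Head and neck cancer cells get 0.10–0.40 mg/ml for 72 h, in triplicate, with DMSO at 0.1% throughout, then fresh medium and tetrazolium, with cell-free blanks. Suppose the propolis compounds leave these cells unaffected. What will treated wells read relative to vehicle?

The final absorbance reflects tetrazolium reduction, so a false effect requires something from the preparation either to alter the cells or to make colour itself. Hexane removes waxes and lipids, the water retains sugars and salts, and the ethyl acetate carries most of the phenolics forward. Losses at these steps change the extract's composition, but cannot make inactive compounds active.

Solvent could travel with the product, however. Propolis dries to a resin that can trap ethyl acetate even after 16 hours under vacuum, and the DMSO control would not match that residue. Taking a generous rough figure of 5% by weight, the top dose would deliver 20 µg/ml, or about 0.23 mM. Ethyl acetate generally needs concentrations roughly in the tens of millimolar to harm cultured cells, and even a solid consisting entirely of solvent would supply only 4.5 mM. Some will evaporate during incubation, while any that hydrolyses yields equally small amounts of ethanol and acetic acid, well within the medium's buffering capacity. Residual solvent is therefore far too dilute to matter.

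The phenolics themselves then reach the wells, where they could reduce tetrazolium directly and inflate apparent viability. Replacing the medium removes the dissolved material before the reagent arrives. The top dose requires a 400 mg/ml stock, so some resin may precipitate on dilution and stay on the plastic, but cell-free blanks given the same doses and medium change would capture that contribution. What remains within the cells should be minor beside their continuous enzymatic reduction of the dye.

Treated wells should read essentially the same as vehicle, about 100% after blank subtraction, with no dose trend from 0.10 to 0.40 mg/ml. A substantial dose-dependent fall would point to activity of the extract's constituents, since leftover ethyl acetate could not reasonably explain it.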